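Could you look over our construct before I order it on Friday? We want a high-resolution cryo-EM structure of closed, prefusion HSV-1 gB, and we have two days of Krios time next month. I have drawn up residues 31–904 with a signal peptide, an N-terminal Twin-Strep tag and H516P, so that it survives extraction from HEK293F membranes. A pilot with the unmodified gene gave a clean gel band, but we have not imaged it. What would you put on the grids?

Your H516P sits in the central helix, which must be straight in closed gB as well as postfusion gB. It would trap the kinked, open primed intermediate, so leave it out.

Image the unmodified protein, extracted in DDM/CHS at pH 8. Roughly four-fifths should be closed, although the evidence is limited. Check by subclassifying in three dimensions, and refine particles with straight helices and a sealed apex. If you need uniformity, order S392C/A527C without prolines. That disulfide holds the closed geometry but distorts the 392 loop, so compare it with wild type.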